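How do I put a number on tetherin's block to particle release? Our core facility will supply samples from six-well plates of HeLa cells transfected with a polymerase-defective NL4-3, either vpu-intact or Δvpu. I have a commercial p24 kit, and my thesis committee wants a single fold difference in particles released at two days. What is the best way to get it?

Most people would run cleared medium on the kit and take the ratio. That measures supernatant antigen, free p24 included, and isn't even a guaranteed minimum for particles. In HeLa cells it comes to about 5–8-fold, whereas pellets can give around 20-fold. Different labs get different answers, so test your own material.

Clear the medium at 800 g for 8 minutes and hold some back. Spin equal volumes at 23,000 g for three hours. Read the held-back input, the pellet and the liquid above it on one plate in matched buffer.

Most importantly, make sure that pellet and liquid add up to the input, because losing part of the little Δvpu pellet would exaggerate your effect. Fix any mismatch first. Get lysates too, and use their p24 to compare total production.

Work out f = pellet / input for each construct. Your pellet ratio is the medium ratio × f(intact) / f(Δvpu). If the fractions match, give your committee one number. Otherwise, give them both ratios and the recovery.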